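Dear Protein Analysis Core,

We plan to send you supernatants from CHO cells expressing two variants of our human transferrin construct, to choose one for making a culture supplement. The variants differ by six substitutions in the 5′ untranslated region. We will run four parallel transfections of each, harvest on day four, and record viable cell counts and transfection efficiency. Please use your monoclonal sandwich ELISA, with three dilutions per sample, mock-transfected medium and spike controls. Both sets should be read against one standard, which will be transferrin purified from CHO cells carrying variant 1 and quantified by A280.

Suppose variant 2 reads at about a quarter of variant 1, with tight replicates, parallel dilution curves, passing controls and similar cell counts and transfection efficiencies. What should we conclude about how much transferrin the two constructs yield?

The six substitutions lie outside the coding sequence, so I expect both constructs to secrete the same mature transferrin. That matters because a monoclonal sandwich can under-read a protein with an altered epitope, even with parallel dilution curves, and your standard comes from variant 1 alone.

I can think of ways a leader change might affect the product. It could create an upstream start codon, but an out-of-frame start would mainly divert ribosomes and lower output. An in-frame start could lengthen the signal peptide, in which case the extension should either be removed with it or hinder entry into the secretory pathway. A new splice site would most likely cost you functional message. These routes would reduce the transferrin reaching the medium, and none is likely to give abundant, usable protein that our antibodies miss.

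After translation, both products pass through the same CHO machinery into the same medium, so I have little reason to expect a difference in glycosylation or breakdown large enough to mimic a fourfold gap. Iron binding changes transferrin's shape, and some antibodies notice that, but the two products have identical binding sites and share the same iron source and assay diluent. Transferrin taken up through its receptor is mostly recycled to the medium, which makes selective loss there unlikely too. Anything retained inside the cells is unavailable for your supplement in any case.

On the assay side, agreement across three dilutions argues against a hook effect, while the mock medium and spikes cover background and matrix interference. Similar cell counts and transfection efficiencies make poorer growth or delivery an unlikely explanation. An error in the A280 value of the standard would shift both concentrations by the same factor and leave their ratio intact.

I would therefore take the result at face value, with good confidence. Under these conditions, variant 2 yields about a quarter as much secreted transferrin by day four as variant 1. The data would not say whether message abundance or translation is responsible, but you do not need that to choose, and I would use variant 1.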